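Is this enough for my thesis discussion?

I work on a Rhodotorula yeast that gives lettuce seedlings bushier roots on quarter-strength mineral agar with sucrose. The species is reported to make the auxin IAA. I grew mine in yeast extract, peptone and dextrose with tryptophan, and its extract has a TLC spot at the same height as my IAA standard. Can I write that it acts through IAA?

Not yet. Some fungi make IAA in rich broth but none detectable in plant medium, even with tryptophan, while still stimulating roots. Check your yeast by growing it in liquid lettuce medium beside your broth, each with and without 10 mM tryptophan.

Other metabolites can share IAA's height. After van Urk–Salkowski staining, your spot should match the standard's colour and be stronger with tryptophan. The extract should also activate an auxin reporter such as DR5::GUS. If only broth passes, your explanation is unsupported, although roots might still trigger production.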